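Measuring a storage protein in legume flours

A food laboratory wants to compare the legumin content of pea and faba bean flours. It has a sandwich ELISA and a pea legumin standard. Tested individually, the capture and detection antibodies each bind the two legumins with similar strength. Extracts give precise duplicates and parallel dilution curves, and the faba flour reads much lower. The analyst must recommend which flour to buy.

Before ranking the flours, calibrate each legumin against itself. Individual binding tests never examine the decisive event, which is detection of a protein already held by another antibody. Capture may change the shape of a distant site, so equal amounts of related proteins can give readings severalfold apart. A constant factor of this kind preserves precision, linearity and parallelism. The mechanism is unproven, and the evidence is too limited to predict the size or direction of error for a new pair. Measure it as follows.

1. Purify some of each legumin from the relevant flour, using the extraction applied to the samples.
2. Establish each concentration independently, for example by A280 with the appropriate extinction coefficient. Everything depends on this step, since assigning values by the ELISA would conceal its bias.
3. Run both dilution series on one plate in legumin-depleted extract. Fit four-parameter logistic curves and check that they are parallel.
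4. At each faba dilution, calculate the response factor r = concentration read from the pea curve / known concentration.
5. Read each flour against its matching standard. Divide older faba results by r only if r holds steady across dilutions. Keep a common standard only if r is within a preset tolerance of one.
6. Add known amounts at about five levels and check recovery over several days, aiming for roughly 80–120%.

If purification is impractical, compare legumin bands by stained-gel densitometry before choosing a flour.

Blended flours also require specificity. Lacking a target-specific antibody, capture both proteins, mask the unwanted one with an unlabelled antibody, wash, and add the labelled common detector. The blocker must compete with the detector, remain on the unwanted protein and leave the target quickly, so it has to distinguish them. Screen the complete binding sequence by biolayer interferometry. Titrate the blocker until the unwanted legumin alone reads blank, then verify target recovery at several blend ratios.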